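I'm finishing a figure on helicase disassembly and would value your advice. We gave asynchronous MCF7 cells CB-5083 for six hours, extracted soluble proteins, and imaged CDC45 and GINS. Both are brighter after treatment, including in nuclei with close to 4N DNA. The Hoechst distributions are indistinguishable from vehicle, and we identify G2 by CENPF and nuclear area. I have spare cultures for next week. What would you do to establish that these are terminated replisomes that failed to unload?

Use those cultures to find out whether treated cells actually travel through S phase. A six-hour p97 block appears to hold up all phases at once. The Hoechst distribution would then look untouched, while a nearly 4N nucleus could be stuck in late S with CDC45 and GINS on unfinished forks.

1. Run a pilot to learn when vehicle-treated S-phase cells finish replicating.
2. Before any drug goes on, supply 10 µM EdU for 20–30 minutes, and fix one dish as time zero. This order matters most, because labelling afterwards cannot show how far cells have come.
3. Wash out the EdU and add vehicle or your usual CB-5083 dose.
4. Fix at three hours, six hours and the time from your pilot. Stain for EdU, DNA and phospho-histone H3.
5. Select undivided EdU-positive cells and work out position = (mean Hoechst signal − G1 peak)/(G2 peak − G1 peak). Make sure that vehicle cells advance from around 0.5 towards 1, then compare the increases. Also compare the labelled fractions at 4N and back in G1.
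6. Score mitoses, and measure synthesis with a closing EdU pulse in separate dishes. I would expect both to drop.
7. Revisit your G2 gate. The treatment reduces both CENPF staining and G2 nuclear size, so vehicle thresholds may misclassify cells.

If the cohort keeps up and synthesis is normal, the extra G2 signal supports failed unloading. If it falls behind, say that the signal may combine stalled and terminated replisomes, even among nuclei with equal DNA. Then test retention after depleting LRR1 or UBXN7, verifying that EdU incorporation holds up.

Arrest outside S phase is inferred from markers, and its severity may depend on line and dose, so let your own MCF7 measurements determine the wording of the figure legend.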